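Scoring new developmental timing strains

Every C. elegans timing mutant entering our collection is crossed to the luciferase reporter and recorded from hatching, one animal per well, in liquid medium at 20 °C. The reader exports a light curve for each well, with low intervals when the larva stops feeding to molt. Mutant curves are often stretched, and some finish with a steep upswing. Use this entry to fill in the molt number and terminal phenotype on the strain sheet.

A rushed strain sheet may show one molt too few and a death by bursting that never happened. An upswing that replaces a low interval can be a molt in which the pharyngeal cuticle stayed attached.

1. Classify each curve as normal dips, clean cessation, an upswing instead of a dip, an upswing after a complete dip, or a partial dip. The third class suggests failed shedding, and the fourth suggests bursting if it follows the last molt. Partial dips may also be abnormal molts.

2. Count from each animal's own first molt. Aligning to wild-type hours can make a delayed third molt look like a fourth.

3. End a run after the upswings and retrieve the animals, labeled by well. Include normal-curve animals of that genotype for comparison. Never substitute worms from plates, because a strain that fails in liquid can look normal on agar.

4. Inspect the head and the vulva by differential interference contrast. This step decides the diagnosis, since the link to shedding rests only on endpoint images of lin-28; lin-46 mutants and nobody has established why the light increases. Score failed shedding when old cuticle remains joined through the mouth plug, with or without a partly dislodged pharynx. Score bursting when tissue exits the vulva.

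5. Note any late-stage embryos inside. They argue that the animal survived for a while. Starving worms retain eggs, so do not infer a primary vulval defect.

6. Enter attempted molts, completed molts and culture conditions. Three dips and a verified shedding failure make a four-molt program with a faulty last molt. Entering only "three" would imply precocious exit.

7. Write "at least" before the count for burst animals, because rupture can conceal later molts. To uncover them, prevent vulva formation with cdk-1 RNAi and run an empty-vector control alongside.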